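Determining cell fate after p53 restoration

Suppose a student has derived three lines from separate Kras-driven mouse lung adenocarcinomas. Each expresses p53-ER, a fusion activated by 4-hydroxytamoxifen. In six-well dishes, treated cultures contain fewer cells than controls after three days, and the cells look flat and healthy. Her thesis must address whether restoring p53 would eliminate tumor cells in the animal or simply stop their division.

Her most consequential choice is the culture format. Such cells may only arrest on plastic, although they also undergo apoptosis in Matrigel, as responsive tumors do. She should therefore measure death in 3D, with monolayers alongside. A staurosporine control is no substitute, because it does not test whether the culture allows p53 to kill.

1. Embed about 5,000 cells per well of a chambered coverslip in cold 3:2 Matrigel and medium. Set at 37°C and overlay with medium. Adjust seeding so control colonies stay separate.
2. Let colonies form for about 48 hours. Give both formats 100 nM 4-hydroxytamoxifen or vehicle, renewed daily. Include cells lacking the fusion to reveal drug toxicity.
3. After 72 hours of treatment, apply calcein AM and ethidium homodimer without dissolving the gels, which could lose dead cells. Image several depths and calculate dead / (live + dead).
4. Fix parallel gels for one hour in 2% paraformaldehyde, then one hour in 1% glutaraldehyde. Quench the resulting autofluorescence and check the background. Permeabilize, block, and stain overnight for cleaved caspase-3, initially at 1:200.
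5. Pulse separate wells with BrdU or EdU to assess arrest. For flow cytometry, release colonies in cell recovery solution for 45 minutes at 4°C, then trypsinize.
6. Compare each line with its vehicle control within each format. Apoptosis requires increases in both the dead fraction and caspase staining, and may accompany arrest. Make sure death is not restricted to large colony centers, where it occurs spontaneously.
7. Present both formats, clearly labeled. If tumors are available, confirm with TUNEL and Ki67, expecting responses mainly in high-grade lesions.

This guidance rests on one mouse system, with only qualitative agreement between gels and tumors. The mechanism and general size of the effect are unknown, and findings elsewhere are mixed. Some cells die readily on plastic, so repeat the comparison in every new system.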